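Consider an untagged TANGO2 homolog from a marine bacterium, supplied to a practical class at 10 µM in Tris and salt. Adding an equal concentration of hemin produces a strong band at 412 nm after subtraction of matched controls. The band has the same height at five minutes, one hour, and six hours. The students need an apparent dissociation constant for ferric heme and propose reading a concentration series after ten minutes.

A Soret band measures equilibrium binding only after it has stopped growing. Some TANGO2 proteins need over four hours, so an absent or rising band calls for six-hour dark incubations with and without 5 mM dithiothreitol. Here the band is complete within five minutes, and the ordinary titration is appropriate.

Incubate separate tubes with 0–30 µM hemin for ten minutes and subtract matched controls. Obtain the apparent Kd from ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P), where P and H denote total protein and heme, and S = P + H + Kd.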